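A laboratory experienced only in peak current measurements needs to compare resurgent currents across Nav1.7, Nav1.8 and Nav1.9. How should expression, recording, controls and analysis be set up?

I would express Nav1.7 in HEK293 cells, Nav1.8 in ND7/23 cells with 500 nM TTX, and Nav1.9 in a stable HEK293 line with β1 and β2, incubating the last two overnight at 28 °C. Start with Nav1.7 and 100 to 200 µM Navβ4 peptide in the pipette, the easiest positive control, though it fails in Nav1.9. Use FHF2A or FHF4A coexpression for the others, and test FHF2A across all three, confirming key differences in one host.

Use a CsF internal and 140 mM external sodium, compensate series resistance by about 80%, filter at 10 kHz and sample at 50 kHz. Hold at −120 mV, step to +30 mV for 20 ms, then return to between +10 and −100 mV for 200 ms, or longer if decay is incomplete. Start five minutes after break-in, because gating drifts.

Interleave cells without inducer, and record untransfected cells for background. TTX subtraction works well for Nav1.7, but the others need careful leak subtraction.

Unlike peak current, resurgent current must be identified by shape: it rises after a delay and then falls, whereas a tail only decays. In Nav1.9 it peaks at about 2 ms, so measure in a short window starting as soon as control tails clear. The Nav1.9 current that grows over tens of milliseconds needs no FHF and is probably window current, so neither count it nor subtract it. Nav1.8 resurgent current is itself slow and needs a later window. Report leak-subtracted amplitude in each isoform's window as a percentage of peak transient current, along with voltage dependence and kinetics, for 10 to 15 cells across three transfections.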